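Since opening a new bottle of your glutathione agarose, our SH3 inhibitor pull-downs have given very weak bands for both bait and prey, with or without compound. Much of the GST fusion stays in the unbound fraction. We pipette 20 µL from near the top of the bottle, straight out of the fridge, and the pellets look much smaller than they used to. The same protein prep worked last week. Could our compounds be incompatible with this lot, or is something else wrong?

Most likely you are pipetting very few beads. Agarose settles, leaving mostly storage liquid at the top, which explains the small pellets and unbound bait. Your compounds are unlikely to be responsible, since the controls fail too.

1. Invert the bottle gently until the slurry is uniform, and remix between samples.
2. Use a wide-bore or cut tip. For a 50 percent slurry, 40 µL gives 20 µL of beads.
3. Wash three times in binding buffer, spinning at about 500 × g, and check that the pellets match.
4. Bind the GST fusion without compound for an hour at 4 °C, then compare input, unbound and bead fractions on a gel.

If capture remains poor with a proper pellet, test fresh protein, alongside the old resin if available, and send us the lot number.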